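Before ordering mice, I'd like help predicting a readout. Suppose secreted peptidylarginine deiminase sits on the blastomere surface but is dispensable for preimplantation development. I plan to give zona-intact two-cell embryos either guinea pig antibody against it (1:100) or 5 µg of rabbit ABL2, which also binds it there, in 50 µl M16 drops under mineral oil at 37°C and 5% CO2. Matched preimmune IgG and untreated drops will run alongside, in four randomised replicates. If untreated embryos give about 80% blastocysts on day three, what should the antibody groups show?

Both antibody groups should give about 80% blastocysts on day three, matching the preimmune and untreated drops within replicate scatter. Cleavage, compaction and cavitation should also run on schedule.

IgG passes readily through the zona, so both antibodies should reach the enzyme. ABL2 will be at 100 µg/ml, a usual concentration for blocking experiments. But if the embryo does not need the enzyme, even complete inhibition costs it nothing.

Could a coat of bound IgG slow cleavage by itself? Preimmune IgG would not reveal that, since it does not bind. However, the antibody would have to immobilise much of the surface, obstruct something essential such as E-cadherin adhesion, or trigger complement lysis. Cleavage is driven by actomyosin beneath the membrane, and decorating one secreted protein on the outside is very unlikely to hinder it or to mask the adhesion molecules. M16 supplies no complement, and the guinea pig reagent at 1:100 would bring little even as whole serum, and none that is active after routine heat inactivation. I would therefore expect the embryos to carry the bound antibody without harm.

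For reading the results, sampling alone gives a standard error of roughly four percentage points with 100 embryos per group. Pooled values from the low 70s to the high 80s, with no group consistently behind across the four replicates, would fit your supposition.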